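When you choose a brush to orient a block copolymer film heavily blended with very short homopolymer, neutrality rules for neat copolymers can predict the wrong orientation. This happens in cylinder-forming 67 kg/mol PS-b-PMMA blended with 1.1 kg/mol PS and PMMA, electrosprayed about 300 nm thick on a 69% styrene random brush and annealed for 12 h at 220 °C. The usual rules place vertical PMMA cylinders near 70% styrene and vertical lamellae at 55–60%. Yet at around half homopolymer by mass, well-ordered cylinders lie horizontally. Lamellae, formed by adding PMMA-rich homopolymer, can stand vertically through the whole film, although their orientation can also be mixed, depending on composition.

Blending is a possible reason for this departure, but not an established one. The rules come from films not matched to these in copolymer, brush preparation or processing, and under the conditions above the neat copolymer is poorly ordered and randomly oriented. One possible explanation is that short chains collect at the substrate and change which arrangement it favors. Another is that the brush or free surface already favors horizontal cylinders, and homopolymer merely supplies the mobility to get there, though that alone would not explain the vertical lamellae.

Whichever is right, measure orientation in the actual blend, using GISAXS and cross-sectional SEM. To learn whether blending is responsible, prepare neat copolymer beside a cylinder-forming blend with about 50% homopolymer (equal masses of PS and PMMA), keeping the brush, thickness and coating method the same. Anneal both together until the neat film orders, which probably takes a hotter, longer anneal, then image the top and a cleaved edge. Vertical neat cylinders beside horizontal blend cylinders mean that blending changes the preference. If both are horizontal, your surfaces or process already favor that orientation. A neat film that stays random below its surface leaves the question open. The result applies to the anneal you used, since temperature can itself change orientation.

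Don't assume that these orientations carry over to other brushes or chemistries, longer homopolymers, thinner or spin-coated films, or copolymers that form lamellae on their own. If both of your test films stand vertically, the usual rule holds for your cylinders under those conditions. Spherical and disordered blends have no domain axis to orient, so their brush needs no retuning for that purpose.

For heavily blended cylinders or lamellae, treat the neat copolymer's brush composition as a starting guess, and commit to a brush only after your own blend shows the orientation you need through its full thickness.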